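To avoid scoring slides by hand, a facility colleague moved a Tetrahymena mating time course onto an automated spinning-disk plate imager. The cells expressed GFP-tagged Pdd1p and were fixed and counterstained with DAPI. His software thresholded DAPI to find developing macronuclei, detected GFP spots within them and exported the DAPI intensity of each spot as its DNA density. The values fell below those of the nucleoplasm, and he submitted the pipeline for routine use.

The pipeline needs a different DNA label before approval. Pdd1p bodies stain poorly with DAPI whichever microscope records them. Their intense staining with an anti-DNA antibody indicates that they probably concentrate DNA, so the exported values point the wrong way. The mechanism is unexplained, no correction factor exists, and another dye could behave similarly.

He should add a sequence-independent antibody against double-stranded DNA in a far-red channel, titrating it and the permeabilization to stable contrast. The software must also fill holes in its nuclear masks, because DAPI thresholding can remove the very spots being sought. With bodies defined by GFP alone in single planes, it should export (spot mean − background) / (nucleoplasm mean − background) for both DNA channels.

Control wells should show that the antibody signal disappears after DNase, persists after RNase and is absent without the primary antibody. A companion sample, hybridized for an eliminated repeat and then immunostained for Pdd1p, can confirm that this DNA occupies the bodies. Since the approach rests on qualitative observations, the output should be renamed relative staining.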